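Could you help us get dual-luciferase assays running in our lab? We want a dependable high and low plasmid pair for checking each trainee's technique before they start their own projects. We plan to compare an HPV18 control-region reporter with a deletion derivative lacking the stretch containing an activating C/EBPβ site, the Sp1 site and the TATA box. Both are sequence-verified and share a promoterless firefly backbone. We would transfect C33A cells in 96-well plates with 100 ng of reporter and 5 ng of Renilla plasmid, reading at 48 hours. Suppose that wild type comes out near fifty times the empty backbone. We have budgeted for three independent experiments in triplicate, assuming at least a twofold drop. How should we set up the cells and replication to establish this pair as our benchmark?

Your pair is useful only if the low plasmid is reliably low, so consider what could prevent that. Losing a single factor site can have effects that depend on the cell line, but your deletion also removes Sp1 binding and the TATA box, the core of the early promoter. The backbone supplies no replacement promoter. The remaining enhancer could drive some cryptic initiation, but that is unlikely to restore half the normal output.

Viral E2 repression could complicate matters, but C33A cells carry no HPV. Nor should background hide the difference: with wild type at fifty times the backbone, a twofold drop leaves 50 / 2 = 25 times the backbone. A deletion that falls to backbone level would still serve as your low control. Promoter competition could shift Renilla somewhat, but at 5 ng, with equal reporter amounts, it is unlikely to erase the contrast.

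I would go ahead as planned. Seed about 15,000 to 20,000 healthy cells per well, aiming for roughly 70% confluence at transfection the next day. Transfect wild type, deletion and empty backbone in triplicate on the same plate, with untransfected wells for instrument background, and read at 48 hours. Run the three experiments on different days with separate passages and fresh transfection mixes.

After background subtraction, divide firefly by Renilla for each well, average the triplicates and calculate one deletion-to-wild-type ratio per experiment. Summarize those three ratios on a log scale, and use them and the well-to-well scatter as the provisional standard for trainees.

I expect a drop well beyond twofold in every run. I am highly confident of the direction and less sure of the exact size, and your budgeted replication should be enough.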